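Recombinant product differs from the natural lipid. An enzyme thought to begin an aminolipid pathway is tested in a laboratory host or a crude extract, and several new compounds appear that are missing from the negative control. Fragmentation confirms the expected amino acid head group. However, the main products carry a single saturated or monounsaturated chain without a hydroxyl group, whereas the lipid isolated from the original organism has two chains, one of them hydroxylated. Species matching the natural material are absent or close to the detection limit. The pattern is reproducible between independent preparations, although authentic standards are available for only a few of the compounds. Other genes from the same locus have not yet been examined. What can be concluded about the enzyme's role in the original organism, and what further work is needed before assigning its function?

The enzyme very likely acylates the amino acid, which supports a first-step role but does not establish its natural substrate. Single-chain products are expected if a second enzyme adds the other chain.

The missing hydroxyl most likely reflects the acyl donors available or the enzyme's preference under these conditions. A GH3-like ligase can give much stronger signals with unhydroxylated acids even when the mature lipid is 3-hydroxylated. Alternatively, hydroxylation happens later, or the enzyme makes a different lipid. Locate the hydroxyl first: a 3-hydroxyl anchoring the second chain should precede that acylation, whereas a 2-hydroxyl is often added afterwards.

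Next, offer purified enzyme competing hydroxylated and unhydroxylated donors (acyl-ACP, acyl-CoA, or fatty acid plus ATP, depending on family), with an inactive mutant as control. Confirm key products against standards, since peak areas alone can mislead. Coexpress the neighbouring genes, or add lysate containing a candidate O-acyltransferase to the hydroxylated reaction, and look for mature lipid. Then delete and complement in the original organism if possible. Meanwhile, call it an amino acid N-acylating enzyme.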